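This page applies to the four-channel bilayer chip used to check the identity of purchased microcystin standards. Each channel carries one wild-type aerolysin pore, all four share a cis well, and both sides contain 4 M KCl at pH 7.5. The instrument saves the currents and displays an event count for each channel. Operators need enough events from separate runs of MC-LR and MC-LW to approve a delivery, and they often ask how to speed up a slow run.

The counter cannot distinguish an empty pore from an occupied one, and aerolysin captures microcystins readily and releases them slowly.

1. Load the shared well to 50 nM MC-LR or no more than 25 nM MC-LW. Extra channels do not raise each pore's tolerance.
2. Apply 160 mV, because MC-LW stays too long at 100 mV.
3. Open each slow channel's trace before topping up. Excess standard creates two-level blockades that often persist, so adding more can reduce usable counts.
4. If you see these, dilute and confirm the voltage. Otherwise, extend the run.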